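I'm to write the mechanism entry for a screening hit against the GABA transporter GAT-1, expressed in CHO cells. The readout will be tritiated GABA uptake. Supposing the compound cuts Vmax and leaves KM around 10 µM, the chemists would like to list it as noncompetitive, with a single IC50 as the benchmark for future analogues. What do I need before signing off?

That entry would promise equal potency at any GABA concentration, and an unmoved KM can't guarantee it. Noribogaine gives the same pattern at the human serotonin transporter in HEK293 cells, but its IC50 shrinks about threefold when abundant substrate is there both before and during uptake. I can't assume this carries over to GAT-1, or that it doesn't.

So my main job is four inhibition curves. I'll use 0.5 and 50 µM GABA, to sit well on either side of KM, and run each with and without GABA in the preincubation. Every well gets the same ten minutes with compound first, or slow binding could pass for a substrate effect. The saturation assay gets matching pretreatments.

Radioligand displacement would be quicker, but it can point the opposite way. Serotonin makes noribogaine look weaker in membranes in high sodium. I'll stay with uptake.

If high GABA lowers IC50 under both pretreatments, I'll enter an uncompetitive component. If it does so only after GABA preincubation, I'll enter dependence on prior exposure. I'll sign off on noncompetitive, for 0.5 to 50 µM, only if the values match with narrow intervals.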